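Dear student,

When does a mutant count as an absence?

A mouse gene trap interrupts a gene while leaving its coding pieces in place. One such trap damages one retinal cell type but spares another that true deletion harms. Some function probably survives, so the spared cells wrongly appear not to need the gene.

In mycobacteria, changing one residue of a secretion signal can keep a protein out of the medium while leaving it plentiful in surface extracts. Nobody knows why, but with that control, real signal looks like background.

The mechanisms may differ, yet each mutant earns trust in one test and fails another. Now consider your plan.

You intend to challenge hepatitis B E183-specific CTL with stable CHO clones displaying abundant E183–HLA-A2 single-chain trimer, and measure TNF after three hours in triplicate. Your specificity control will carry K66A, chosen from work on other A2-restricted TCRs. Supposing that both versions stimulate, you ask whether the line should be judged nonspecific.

Your control also earned its reputation elsewhere, and damage that stops one process may leave enough for another. Your CTL could resemble the spared retinal cells, probably managing on a partly working molecule. You might discard a perfectly specific line.

K66A does leave E183 recognition, as do several other helix changes, and it reduces the surface level of another trimer despite the peptide tether. Outright deletion won't serve as your only control, since you want surface protein that binds CD8. Make V152E, which silences an E183-specific line and an unrelated Gag-specific TCR. That is only two specificities, so verify it with your cells. Match bright clones to wild type for HLA-A2, and accept the mutant only when CD107a, IFN-γ and TNF all equal the untransfected background.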